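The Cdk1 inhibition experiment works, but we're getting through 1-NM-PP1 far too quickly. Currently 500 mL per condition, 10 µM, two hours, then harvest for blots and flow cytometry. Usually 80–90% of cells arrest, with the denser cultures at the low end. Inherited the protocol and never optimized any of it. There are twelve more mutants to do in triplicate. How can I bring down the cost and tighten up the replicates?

Shrink the cultures first, since 25 mL should cover both readouts and cuts inhibitor use twentyfold.

1. Treat everything at the same OD, around 0.3, after at least two doublings in log phase. Density is your likeliest source of variation. Allow 2 to 5 OD units for blots and 0.5 for flow.
2. Titrate 0.5, 1, 2, 5 and 10 µM on the parent, scoring at two hours. Use the lowest dose giving your intended arrest, checking morphology and DNA content because low doses can block at a different stage.
3. Confirm that dose on your sickest mutant, as slow growers may need longer.
4. Use single-use aliquots from one stock, with matched DMSO controls.
5. Run replicates on separate days, each including the parent.

Even at 10 µM, all 36 mutant cultures need only 9 µmol, less than two current flasks.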